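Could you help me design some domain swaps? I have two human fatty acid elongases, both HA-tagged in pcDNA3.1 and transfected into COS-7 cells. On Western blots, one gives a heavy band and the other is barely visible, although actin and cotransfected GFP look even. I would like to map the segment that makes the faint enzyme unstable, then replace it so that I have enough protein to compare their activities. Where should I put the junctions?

A swap map made now could assign an "instability segment" to an enzyme that is perfectly stable. Your backbone may suit one coding sequence much better than the other, which neither actin nor GFP would show. The evidence for this is narrow, but checking takes only two new clones.

First, put both inserts into a vector that differs between promoter and start codon, retaining their HA tags and Kozak sequences. Blot old and new constructs together, from two plasmid preparations each, with lysate dilutions to establish linearity. Calculate the actin-normalized faint/heavy ratio for each vector across repeat experiments.

If that ratio climbs to about one, cancel the swaps, because you already have usable protein without altering the enzyme. If the gap survives, measure mRNA and turnover before choosing junctions.

For the activity comparison, match the measured HA levels, even if each elongase needs its own vector. Subtract the activity of control cells and include a catalytically dead mutant that expresses normally. Enzymes at equal abundance may still differ greatly in activity.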